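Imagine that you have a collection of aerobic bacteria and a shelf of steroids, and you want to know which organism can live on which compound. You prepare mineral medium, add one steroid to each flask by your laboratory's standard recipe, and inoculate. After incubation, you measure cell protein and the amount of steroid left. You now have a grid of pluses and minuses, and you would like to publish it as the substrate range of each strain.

Think about what a minus means. The organism may lack the enzymes, or your recipe may have offered the steroid in a form it cannot use. Those two flasks look identical.

To separate them as far as you can, give every combination of strain and steroid three chances: one with no carrier, one with methyl-β-cyclodextrin and one with tyloxapol. If shaker space is short, run one condition and take all its negatives through the other two. You need both carriers because neither reliably stands in for the other.

Could you look up solubilities and help only the least soluble compounds? Unfortunately, a strain may manage cholesterol unaided yet require cyclodextrin for testosterone, which dissolves better. The requirement belongs to the pair, and we do not know whether it reflects dissolution, uptake or toxicity.

At the bench, begin with 0.5–1 mM steroid and either 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, having confirmed on a known substrate that the strain tolerates the carrier. Give each condition two controls, one lacking steroid and one lacking cells. Protein with steroid minus protein without it is your net growth. Divide the steroid in the culture by that in the uninoculated control, subtract the answer from one, and you have the fraction removed. Extract the entire culture, and watch for metabolites.

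If you still see nothing, supply another substrate that supports growth and repeat all three conditions. Do this before investigating induction or missing enzymes, and include steroids for which the genome shows no dedicated cluster.

Then report what happened and under which conditions. Was there growth on steroid alone, complete removal without demonstrated growth, or a buildup of metabolites? Claim sole-carbon use only when growth and removal coincide without the supplement. One reproducible success counts, while a minus means only that you detected nothing under those conditions.

Our knowledge here rests on few strains, with carrier needs seen in actinobacteria on cholesterol or testosterone. Some of your minuses will stand, because no carrier supplies an absent enzyme.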